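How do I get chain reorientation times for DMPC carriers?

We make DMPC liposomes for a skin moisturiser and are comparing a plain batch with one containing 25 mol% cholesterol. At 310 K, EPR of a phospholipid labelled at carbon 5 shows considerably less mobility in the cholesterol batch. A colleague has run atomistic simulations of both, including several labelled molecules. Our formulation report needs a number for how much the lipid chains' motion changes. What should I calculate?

Calculate two numbers for the unlabelled DMPC: an order parameter for how restricted a segment is, and a correlation time for how quickly it explores its range. "Less mobility" blurs these, and your spectrum reports on the label.

The distinction can change your conclusion. In simulated fluid DPPC, cholesterol makes the upper chain far more ordered with little effect on its effective correlation time, although a nitroxide there slows roughly twofold. Quoting the label therefore exaggerates the lipid's slowdown. Feeding the higher order into a wobbling-in-a-cone model with constant diffusion fails the other way, predicting a speed-up. In that model's language, the cone narrows but diffusion also slows.

Here is the procedure.

1. Choose comparable axes. Cross the two N–C bond vectors for the nitroxide, and cross the two C–H vectors at sn-2 carbon 5 for DMPC. Scale each to unit length. Avoid substituting a single C–H bond, whose relaxation can speed up when the segment axis's does not.
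2. For each axis u, obtain C(t) = ⟨P2(u(0)·u(t))⟩, with P2(x) = (3x² − 1)/2, averaged over molecules and time origins.
3. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², leaving order and times free. Report S and τeff = wτ1 + (1 − w)τ2. Extend the run if there is no plateau.
4. Compare label and DMPC in each batch. Their order may agree closely even when their times differ severalfold. That gap can widen with cholesterol, so one correction factor will not serve both batches.
5. Predict EPR spectra from the trajectories, adding probes until the line shape settles, and compare with your measurements. Use NMR relaxation to validate the DPPC times separately.

The expectation rests on one lipid, force field and cholesterol level, and results elsewhere are mixed. Check your own ratio of DMPC times before writing "unchanged". Do not carry the expectation over to gel-phase samples, or to chain-end and cholestane labels, which mainly gain order.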